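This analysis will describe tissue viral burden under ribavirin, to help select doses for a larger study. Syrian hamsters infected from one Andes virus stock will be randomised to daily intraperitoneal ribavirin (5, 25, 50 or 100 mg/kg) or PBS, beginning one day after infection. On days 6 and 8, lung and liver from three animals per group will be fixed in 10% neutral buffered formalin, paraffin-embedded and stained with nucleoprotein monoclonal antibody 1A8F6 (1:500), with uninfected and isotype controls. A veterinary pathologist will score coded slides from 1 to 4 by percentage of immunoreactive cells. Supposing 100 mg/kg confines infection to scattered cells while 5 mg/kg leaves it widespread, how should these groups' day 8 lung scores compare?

Let's start with what we're scoring: the percentage of cells containing detectable nucleoprotein. Scattered infection should put us near the bottom of the scale and widespread infection near the top, provided infected cells stain comparably at both doses.

Ribavirin is mutagenic, so we might wonder whether it could alter the 1A8F6 epitope and hide infected cells. To make widespread infection look scattered, though, epitope loss would have to dominate most infected cells within about a week, in separate animals. Ribavirin's mutations are spread across the genome, and our antibody is applied only after fixation, so it exerts no selection for escape. A cell containing mixed genomes would also still make recognisable protein. We can set that aside.

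Could a four-point scale be too coarse? It could merge neighbouring doses, but scattered and widespread staining are too far apart to plausibly share a category.

So we expect clearly lower day 8 lung scores at 100 mg/kg, roughly 1 to 2, against roughly 3 to 4 at 5 mg/kg, depending on the cut-offs. The low-dose group will probably resemble PBS, and we can read the difference as fewer infected lung cells at the high dose.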